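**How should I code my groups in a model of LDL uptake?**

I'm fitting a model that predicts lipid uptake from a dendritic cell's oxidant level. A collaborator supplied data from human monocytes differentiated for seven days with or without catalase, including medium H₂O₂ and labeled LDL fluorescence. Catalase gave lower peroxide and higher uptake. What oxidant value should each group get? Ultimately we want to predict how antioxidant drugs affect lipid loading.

Most people would set the control to one and scale the catalase group down in proportion to medium peroxide. That could give your slope the wrong sign. After days of scavenging, these cells can have around one and a half times the control's intracellular signal, apparently because their production increases. Your model might then predict that antioxidants promote lipid loading when they actually reduce it.

Ask for new cultures with supernatant H₂O₂, CellROX and LDL uptake measured together. Within each donor, take stained minus unstained median CellROX fluorescence for each group, and divide the catalase value by the control value. Use that measured ratio as your input. Don't borrow my rough figure, which rests on little evidence.

Before predicting drug effects, have both groups grown with vehicle or MitoQ, starting near 20 nM and confirming lower fluorescence with good viability. If MitoQ removes the extra uptake, that supports a positive dependence on intracellular oxidants. If it mimics or adds to catalase's effect, oxidant loss is more plausible. Label the variable "oxidant signal", since CellROX isn't specific for peroxide.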